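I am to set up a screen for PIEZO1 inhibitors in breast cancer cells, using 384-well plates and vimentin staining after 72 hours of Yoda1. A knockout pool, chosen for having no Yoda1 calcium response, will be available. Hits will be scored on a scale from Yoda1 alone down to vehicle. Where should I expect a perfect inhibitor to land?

This scale treats a slow consequence of a drug as interchangeable with its fast action on a target. Over days, a molecule may find other ways to change a cell, and blocking the target would leave those intact. If that happens with vimentin, a perfect inhibitor will stop short of vehicle, and I could reject it as weak.

I can't name the floor in advance. Published outcomes are mixed: PIEZO1 loss often erases slow Yoda1 effects, yet vimentin induction can partly survive in a pool without a calcium response.

Before screening, I'll stain knockout and scrambled cells after 72 hours at several doses, each against its own vehicle, in three independent runs. I'll choose a dose where controls respond strongly and the knockout retains little. If none exists, I'll test three-hour SERPINE1 mRNA the same way. Any leftover vimentin response goes into validated null clones before I treat it as off-target background.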